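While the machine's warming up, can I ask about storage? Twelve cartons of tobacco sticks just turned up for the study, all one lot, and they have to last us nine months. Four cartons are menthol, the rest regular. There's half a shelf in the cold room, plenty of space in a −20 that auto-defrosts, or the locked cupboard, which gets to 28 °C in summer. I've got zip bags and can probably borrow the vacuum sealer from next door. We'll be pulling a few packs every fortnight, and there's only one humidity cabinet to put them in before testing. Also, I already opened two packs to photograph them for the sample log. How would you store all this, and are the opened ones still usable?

I'd use the cold room, with the packs unopened and sealed in bags. Around 4 °C is a sensible choice for nine months, whereas the cupboard's summer heat encourages moisture and menthol loss, and auto-defrost cycles can move moisture around inside packs.

- Bag the packs in fortnightly portions, so the rest stay cold and sealed. Borrow the sealer, but use little or no vacuum to avoid crushing the sticks. Doubled zip bags will also do.
- Keep menthol and regular in separate airtight boxes, because menthol passes through ordinary plastic bags. If space runs out, put the overflow in the freezer inside an insulated box, and record which packs went there.
- Let each portion reach room temperature before unsealing, ideally overnight, to prevent condensation.
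- Condition as your method specifies, typically 48 hours at 22 °C and 60% relative humidity. Check whether packs should stay sealed, as heated tobacco methods often require.
- Run the flavours through the cabinet separately, regular first, and air it out after the menthol. Keep conditioning times consistent.

The two opened packs are fine for practice runs and instrument setup, but leave them out of the study data, especially if they're menthol. Bag and label them now.

If you can, measure water, nicotine and menthol on fresh packs this week and every three months, so you can spot any storage drift.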